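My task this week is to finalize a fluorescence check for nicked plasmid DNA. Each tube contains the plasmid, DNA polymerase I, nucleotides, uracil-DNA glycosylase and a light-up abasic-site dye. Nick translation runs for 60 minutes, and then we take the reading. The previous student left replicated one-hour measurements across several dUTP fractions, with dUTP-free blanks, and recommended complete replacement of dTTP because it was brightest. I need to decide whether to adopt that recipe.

The best dUTP fraction can reverse when synthesis keeps piling up DNA for hours. In one-pot rolling circle amplification with this labeling chemistry, high fractions are ahead for roughly 100 minutes, yet fractions below about 2% can be brighter in the end. I would distrust a one-hour pilot if I were using it to plan that kind of overnight reaction.

What I have, though, is nick translation read at 60 minutes. Synthesis is limited, so putting more uracil into the new DNA is a useful way to get more labeling sites. The student's measurements also cover the whole working incubation, which leaves no later period in which a change of order could affect our result. Dropping to 1% would simply throw away most of the sites.

I will take the data at face value. I will subtract the blanks, average the replicates for our records and write 100% dUTP into the protocol, together with the 60-minute reading time. No extended titration is needed.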